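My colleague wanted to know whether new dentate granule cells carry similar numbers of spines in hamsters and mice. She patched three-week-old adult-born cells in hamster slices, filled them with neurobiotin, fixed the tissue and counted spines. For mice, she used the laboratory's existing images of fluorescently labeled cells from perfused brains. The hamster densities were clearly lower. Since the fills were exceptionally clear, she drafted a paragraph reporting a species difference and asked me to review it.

The comparison cannot support that conclusion, because species and preparation changed together. In mice alone, patching, filling and fixing immature granule cells in slices can leave counts roughly 45% below perfused values. Clear fills do not exclude this, since spines that have retracted cannot be stained, although retraction remains only a possible explanation. Nor can she argue that slicing adds spines and makes her result conservative. That observation belongs to unpatched CA1 neurons.

I would ask her to proceed in this order.

1. Obtain perfusion-fixed hamster tissue matched to the mouse material for cell age and dendritic layer. This is the most valuable addition, because it permits a direct comparison.
2. Meanwhile, multiply the mouse baseline by 0.56 to estimate what filled mouse cells would show. Allow at least 0.4 to 0.75 times baseline, and more if her protocol differs from ice-cold choline cutting. Hamster values in that range could reflect handling alone.
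3. Measure her own factor in each species as mean filled density divided by mean perfused density, keeping time since slicing, filling duration and fixation uniform.
4. Examine labeled cells left unpatched in the same slices. A shortfall against perfusion points to slice preparation or fixation, and any further shortfall in filled cells points to patching or filling.
5. Calculate the hamster-to-mouse ratio separately for each preparation, without pooling, and see whether the ratios agree. Treatment ratios appear to transfer better than absolute densities, but this needs checking across species. Power further slice work for the smaller absolute difference expected there.
6. Verify detection with one marker at similar brightness in both species, because weak labeling also reduces counts.

She should not publish values corrected with 0.56. It is a thinly supported starting estimate for young mouse granule cells, and is not established for hamsters, mature neurons, other cell types, unpatched cells or injections into fixed tissue.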